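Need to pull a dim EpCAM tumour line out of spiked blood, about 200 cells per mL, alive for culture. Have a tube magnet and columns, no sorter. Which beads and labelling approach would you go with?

I'd use biotinylated anti-EpCAM followed by 50 nm anti-biotin MicroBeads on a column in its matching magnet. Indirect labelling boosts dim binding, and columns retain weakly labelled cells better than tube magnets.

Lyse the red cells with ammonium chloride, Fc block, and stain cold for 15 minutes, starting around 5 µg/mL. Wash, add 20 µL beads per 10 million total cells for 15 minutes, wash again and run an LS column. Use BSA-coated tubes and plate into a small well with half conditioned medium.

Pilot with dye-labelled tumour cells, counting the flow-through too. If many escape, add an antibody against another marker your line expresses, such as EGFR. If recovery stays poor, switch to CD45 depletion, which leaves more leukocytes but works regardless of EpCAM.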